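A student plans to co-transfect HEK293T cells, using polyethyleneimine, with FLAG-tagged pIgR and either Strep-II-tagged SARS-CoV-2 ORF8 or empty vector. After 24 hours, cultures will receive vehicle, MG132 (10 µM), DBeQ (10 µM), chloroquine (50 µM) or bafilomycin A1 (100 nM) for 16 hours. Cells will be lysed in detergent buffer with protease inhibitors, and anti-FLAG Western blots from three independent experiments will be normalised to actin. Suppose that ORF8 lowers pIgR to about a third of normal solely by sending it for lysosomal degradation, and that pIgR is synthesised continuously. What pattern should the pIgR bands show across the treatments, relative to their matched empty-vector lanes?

Chloroquine and bafilomycin A1 both raise lysosomal pH, disabling the acid hydrolases that destroy pIgR. Because synthesis continues, protected pIgR accumulates during the 16 hours and is recovered in the detergent lysate. MG132 and DBeQ chiefly block the proteasome and p97-dependent ER-associated degradation, which are not responsible for this loss.

An inactive inhibitor would also give no rescue, but these are standard working doses of cell-permeable drugs, and 16 hours is ample in HEK293T cells. The lysosome is also targeted by two drugs with different mechanisms, so a false negative is unlikely. Any effect on basal pIgR turnover is accounted for by the matched empty-vector lanes.

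After normalisation to actin, pIgR in the ORF8 lanes should therefore stay at about a third of its matched control with vehicle, remain similarly low with MG132 or DBeQ, and recover to near its matched control with chloroquine or bafilomycin A1.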